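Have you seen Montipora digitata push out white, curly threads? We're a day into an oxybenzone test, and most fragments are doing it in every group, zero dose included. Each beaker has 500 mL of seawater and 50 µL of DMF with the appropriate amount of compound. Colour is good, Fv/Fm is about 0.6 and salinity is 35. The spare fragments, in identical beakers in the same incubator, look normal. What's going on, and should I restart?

Those are almost certainly mesenterial filaments, which corals push out when irritated or feeding, and my best bet is the DMF. Assuming your zero dose contains it, every group is getting 100 µL/L, while the spares get none. That is the usual guideline ceiling, but DMF can make this species eject filaments at lower doses, while colour, Fv/Fm and survival stay normal.

The next possibility is handling, if only the test fragments were moved or stirred during dosing. That usually settles within hours, and gentler transfers prevent it. Less likely is contamination from old DMF or dosing equipment, which calls for a fresh bottle and clean glassware.

I'd plan to restart, because even a solvent control can't separate oxybenzone toxicity from any interaction with solvent stress. First, give three or four spares each either 50 µL of your DMF, 50 µL of fresh DMF or 50 µL of seawater, handled identically, and score filaments at 2, 6 and 24 hours. A response to both bottles implicates DMF itself, a response to yours alone suggests impurities, and a response in all three points to handling or equipment, though the odd untreated fragment does it anyway. Move a few zero dose fragments into clean seawater too, and watch for recovery.

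If it is the DMF, drop the solvent. Stir excess oxybenzone with seawater in glass, in the dark, for at least 48 hours at test temperature. Let it settle for at least an hour, take the central 80% with a glass pipette, and dilute this stock with seawater. Measure what dissolves, as it may be well below nominal.

If you need a solvent, try DMF at about 6 µL/L or less (3 µL per beaker), or methanol at 10 to 20 µL/L (5 to 10 µL per beaker), provided your top stock dissolves. Neither is an established safe dose, so check it alone for the full test duration, and mix each dose into the water before adding the coral.

Restart with unexposed, healed fragments and seawater controls, plus solvent controls if you use one. Photograph the current ones before you stop, so you have a reference for scoring filaments next time.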